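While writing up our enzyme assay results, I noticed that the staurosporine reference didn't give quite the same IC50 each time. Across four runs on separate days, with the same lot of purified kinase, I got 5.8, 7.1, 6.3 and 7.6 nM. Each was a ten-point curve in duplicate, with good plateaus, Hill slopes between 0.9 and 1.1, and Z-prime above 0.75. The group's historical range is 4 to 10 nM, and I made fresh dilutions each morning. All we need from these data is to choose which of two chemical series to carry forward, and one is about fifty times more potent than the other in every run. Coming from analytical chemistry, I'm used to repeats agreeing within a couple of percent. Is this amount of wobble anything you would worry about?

No, that is very good reproducibility for an enzyme assay. Your values span only 1.3-fold, with a CV of about 12%, and agreement within two- to threefold between days is generally considered acceptable. All four are inside the historical range, and the slopes, plateaus and Z-prime values indicate a healthy assay.

An IC50 is a fitted parameter that collects small differences in serial dilution, enzyme activity, ATP concentration, temperature and timing, so it won't repeat as tightly as a direct analytical measurement. A fiftyfold gap in every run dwarfs that variation, and you can choose the more potent series without further repeats.

For the write-up, use the geometric mean, since IC50 errors are roughly log-normal. You could write, "Staurosporine gave a geometric mean IC50 of 6.7 nM (range 5.8 to 7.6 nM, four independent runs in duplicate), within the historical range of 4 to 10 nM." State the ATP concentration too, because IC50 values for ATP-competitive inhibitors depend on it.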